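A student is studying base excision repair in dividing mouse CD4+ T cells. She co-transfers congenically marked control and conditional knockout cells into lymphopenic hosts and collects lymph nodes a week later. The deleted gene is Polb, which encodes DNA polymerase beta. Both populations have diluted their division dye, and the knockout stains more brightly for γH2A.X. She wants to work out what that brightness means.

Start from how the signal arises.

1. Kinases phosphorylate H2A.X at breaks and stressed forks. Staining thus reflects a replication background plus signaling from unresolved breaks.
2. At steady state, the number of breaks is roughly their formation rate multiplied by their lifetime.
3. Apex1 contributes to formation by cutting abasic sites. Losing it plausibly removes those cuts and also curtails cycling, so damaged T cells can stain below the bright wild-type baseline. Reports of that reversal vary among laboratories, and it needs checking locally.
4. This student deleted polymerase beta, which acts after incision. Apex1 still cuts, but the resulting gaps are processed more slowly. Break lifetime rises, and her dividing cells can run forks into those breaks.

The ordinary reading therefore applies: brighter staining supports more unresolved breaks or fork stress. She should divide knockout median intensity by control median intensity within each host and summarize those ratios across mice. Repeating the calculation within matched division and DNA-content gates will check that cell-cycle composition does not account for the increase.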